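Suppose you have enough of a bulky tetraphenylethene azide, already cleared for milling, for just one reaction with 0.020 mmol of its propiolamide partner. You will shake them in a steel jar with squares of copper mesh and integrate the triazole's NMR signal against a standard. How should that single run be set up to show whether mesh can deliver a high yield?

A milling yield measures what a catalyst achieves with the additives and time it was given. For this pair, begin with mesh alone for three hours, which gives about 0.1 of theoretical. Sodium ascorbate, which may mobilise Cu(I) from surface oxide, multiplies that by roughly three. Continuing with it to eight hours multiplies it by more than two. Since 0.1 × 3 × 2 = 0.6, the same mesh goes from apparent failure to converting most of the alkyne.

Your one run therefore needs both factors. Add 1.0 equivalent of ascorbate, here 4.0 mg, and mill for eight hours.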